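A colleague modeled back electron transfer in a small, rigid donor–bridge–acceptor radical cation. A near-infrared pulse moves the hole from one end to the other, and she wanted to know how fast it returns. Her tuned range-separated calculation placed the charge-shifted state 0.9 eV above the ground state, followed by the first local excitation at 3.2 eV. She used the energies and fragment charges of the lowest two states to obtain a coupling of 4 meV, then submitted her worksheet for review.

Her two-state fragment charge difference treatment is appropriate, and she can proceed.

A reviewer should ask whether either state is likely to mix with a third. When charge-transfer states are interleaved with local excitations, such mixing can corrupt the off-diagonal charge difference, and the gap to the ground state magnifies the error. All the states then need to be treated together. Here, the next state is 2.3 eV above the upper member of her pair. There is no nearby excitation to cause that trouble, so the usual procedure applies.

1. Keep the tuned functional, and take the energies and charges at one common geometry.
2. Subtract the acceptor charge from the donor charge for each state to get Δq₁₁ and Δq₂₂. Do the same with the transition density to get Δq₁₂.
3. Calculate |V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²] with the 0.9 eV gap. This is the stage she has reached.
4. Determine the driving force from relaxed geometries with state-specific solvation, which lets the solvent respond to each position of the hole.
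5. Evaluate the solvent and internal reorganization energies, and compute the Marcus–Levich–Jortner rate. Her small coupling is consistent with its weak-coupling assumption, and the fragment charges will show whether the hole is localized as required.
6. Take the reciprocal of that rate as the predicted lifetime, adding any competing decay to the kinetic model if one is known.

Experience with these approximations varies between laboratories, so she should compare the prediction with a measured recovery time when one is available. That comparison tests the energetics as well as the coupling, and the driving force and reorganization energies would be the first things to revisit after a mismatch. Nothing in her state energies calls for a multistate recalculation.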